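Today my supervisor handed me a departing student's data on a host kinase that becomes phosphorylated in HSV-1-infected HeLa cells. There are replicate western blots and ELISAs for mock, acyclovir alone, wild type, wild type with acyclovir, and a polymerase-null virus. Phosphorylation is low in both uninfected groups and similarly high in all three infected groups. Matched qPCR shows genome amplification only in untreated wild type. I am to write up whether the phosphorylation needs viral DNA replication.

Do I need more viruses before I write? I would if the polymerase blocks had abolished the signal. Stopping the polymerase leaves fewer templates and much less viral RNA, so a lost response could reflect weak expression. The drug and the null virus would share that weakness. I would then want an ICP4 mutant, which transcribes plenty without replicating, and spike-in measurements of total viral RNA.

But this kinase is phosphorylated just as strongly under both blocks. A shortage of viral RNA could make a response falsely look dependent on replication, and nothing here looks dependent. I can read the experiment in the standard way.

First, I'll document the blocks by plotting genome copies at harvest relative to input. The argument rests on those cultures really having failed to replicate, and the matched qPCR shows that they did fail.

Second, I'll divide phosphorylated kinase by total kinase in each lane and express the ratio relative to the proper uninfected control. The acyclovir infection gets compared with acyclovir alone, which also shows that the drug does not produce the signal.

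Third, I'll display the individual replicates and put the ELISA values next to the blots, so readers can see the response by two methods.

Fourth, I'll make a small table with one row per condition and columns for genome amplification and phosphorylation. Two rows will show phosphorylation without amplification. One verified row of that kind would already answer the question.

Then I'll write that phosphorylation of this kinase does not require viral DNA replication in HeLa cells at the time sampled. I won't say what triggers it, since these data don't distinguish entry from early viral expression, and I won't claim anything about later times. Those would be separate projects. For the question I was given, a regulatory mutant panel and a sequencing run are unnecessary, so I can start the figure this afternoon.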